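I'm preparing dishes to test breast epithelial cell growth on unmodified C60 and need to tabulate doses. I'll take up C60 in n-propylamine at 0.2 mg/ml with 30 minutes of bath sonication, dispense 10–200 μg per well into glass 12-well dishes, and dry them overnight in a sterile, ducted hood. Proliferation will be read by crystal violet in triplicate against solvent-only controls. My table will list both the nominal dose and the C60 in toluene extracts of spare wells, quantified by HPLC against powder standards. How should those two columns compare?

The detail that matters is the n-propylamine. C60 is an electron-poor alkene, and primary aliphatic amines add to it readily at room temperature, giving mixtures of aminated fullerenes, often with oxygen incorporated when air is present. Sonication in a comparatively unreactive liquid such as methanol would mostly just disperse the solid, but here the solvent is a reagent.

Could the reaction be too slight to affect your table? At 0.2 mg/ml, C60 is about 0.3 mM, while the neat amine is about 12 M, an excess of roughly 40,000-fold. They remain in contact throughout sonication, dispensing and evaporation, so extensive conversion is likely. Drying removes free amine but will not undo covalent addition.

The HPLC column should therefore fall far below the nominal column, possibly to near the detection limit, although I can't predict the exact recovery. The adducts will either extract poorly into toluene or run differently from your C60 standard. You may see a green or brown solution during preparation and a residue that resists toluene.

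The cells would thus be growing on amine derivatives, and solvent-only controls cannot correct for that. Relabelling the doses with the HPLC values would not help either, because the derivatives would still be present. Instead, sonicate the C60 in methanol, keep the suspension well mixed while dispensing, and confirm by the same extraction that recovery is close to nominal before plating cells.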